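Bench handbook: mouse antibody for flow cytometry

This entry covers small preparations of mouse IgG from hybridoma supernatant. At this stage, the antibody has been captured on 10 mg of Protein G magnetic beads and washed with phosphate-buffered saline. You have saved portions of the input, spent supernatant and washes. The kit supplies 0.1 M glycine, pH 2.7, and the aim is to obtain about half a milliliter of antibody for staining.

Use the kit's glycine buffer as supplied.

1. Read the ligand name on the bottle. Thick suspensions of 4-mercaptoethylpyridine (MEP) beads can hold on to antibody in dilute acetate despite further acidification, and may need about 0.5 M acetate at pH 4. These beads use Protein G, whose grip on IgG is broken by acidic glycine, so that adjustment has no role here.
2. Remove the last wash completely, because leftover phosphate raises the eluent's pH.
3. Add 0.5 mL of glycine buffer and mix for the time the kit specifies. Disperse the whole pellet so that every bead meets the acid.
4. Apply the magnet and transfer the liquid into enough 1 M Tris, pH 8.5, to neutralize it. Prolonged acid exposure can damage antibody.
5. Measure IgG in the product and saved portions to verify that most of the captured antibody was recovered. Repeat this check if you ever switch to MEP, since labs have had varying results with it and you will need your own figures.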